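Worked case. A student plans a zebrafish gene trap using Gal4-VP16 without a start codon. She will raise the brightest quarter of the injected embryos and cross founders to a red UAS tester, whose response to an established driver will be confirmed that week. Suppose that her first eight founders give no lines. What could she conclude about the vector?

A silenced tester is the natural fear, but the established driver checks for that.

An empty screen also raises the question of sensitivity whenever the activator is made only as a fusion at endogenous levels. A weakened activator in that position probably produces too little reporter to see. Gal4-FF traps can thus fail altogether, and extra founders cannot be relied on to rescue them.

That explanation requires an attenuated activator, and hers is full-strength Gal4-VP16. Ordinary sampling reasoning therefore applies. At about 0.15 lines per selected founder, eight founders should average 1.2 lines, and will give none roughly three times in ten. The result would be no good evidence of a faulty vector. She should keep it and continue crossing, allowing about seven founders for each line wanted and updating that rate as she goes.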